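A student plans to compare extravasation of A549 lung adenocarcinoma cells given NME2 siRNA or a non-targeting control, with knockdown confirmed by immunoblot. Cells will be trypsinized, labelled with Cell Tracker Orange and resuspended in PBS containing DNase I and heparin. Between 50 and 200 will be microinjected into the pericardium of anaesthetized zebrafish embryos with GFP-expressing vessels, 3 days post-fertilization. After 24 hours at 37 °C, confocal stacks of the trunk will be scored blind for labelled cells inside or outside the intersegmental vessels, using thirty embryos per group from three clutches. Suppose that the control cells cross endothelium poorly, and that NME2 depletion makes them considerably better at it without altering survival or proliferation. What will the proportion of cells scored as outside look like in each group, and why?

The score reflects extravasation provided that cells reach the trunk through the blood. The pericardial cavity itself is outside the vasculature, so cells deposited only there would first have to enter a vessel, potentially selecting unusually invasive controls and narrowing the difference. However, injections in this region can deliver cells directly into the heart or its inflow, and these should dominate trunk arrivals within 24 hours. Cells left at the injection site are not scored, and are unlikely to crawl to the intersegmental vessels in that time. Misplacement therefore mainly reduces the number of scorable cells, and checking for circulating cells just after injection identifies successful deliveries.

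A second concern is that 37 °C is stressful for zebrafish embryos and might damage vessels enough to let control cells out. Oedema and some embryo loss are plausible, but leakage of fluid is very different from passage of a whole carcinoma cell. Erasing a considerable difference would require extensive vessel breakdown, which is unlikely in embryos retaining good circulation and would be visible in the GFP channel.

The control group should thus show a low proportion outside, with most trunk cells lodged within vessel lumens, while the NME2-depleted group should show a clearly higher proportion in the adjacent tissue. Both populations arrest in these narrow vessels largely because of their size, but leaving requires crossing the endothelium. With survival and proliferation equal, and siRNA knockdown normally lasting several days, the difference should reflect that ability.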